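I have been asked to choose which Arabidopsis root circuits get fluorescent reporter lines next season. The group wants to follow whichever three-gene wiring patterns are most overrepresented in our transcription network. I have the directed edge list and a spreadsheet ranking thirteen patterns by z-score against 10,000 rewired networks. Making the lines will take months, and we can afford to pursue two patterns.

Before choosing anything, I need to repeat the randomization with at least four different seeds. Rewiring normally builds each network from its predecessor and can linger among near copies. That tends to shrink the spread and inflate z-scores, so this ranking might change on a rerun.

I'll save every network's counts and compare histograms, means, standard deviations and verdicts between runs. If they differ, I'll add switches before and between samples. Any pattern that stays unstable is unresolved and cannot justify months of plant work.

I also need to learn what the spreadsheet scored. We mean more copies, but many programs test a pattern's share of all connected triples, which can point the opposite way. Counts will decide, with shares alongside.

For each pattern I'll calculate p = (b + 1)/(N + 1), where b of N random networks match or exceed ours, and require p below 0.05/13. Finally, I'll correlate the finalists' counts across random networks. If they move almost in lockstep, our two picks may represent one finding.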